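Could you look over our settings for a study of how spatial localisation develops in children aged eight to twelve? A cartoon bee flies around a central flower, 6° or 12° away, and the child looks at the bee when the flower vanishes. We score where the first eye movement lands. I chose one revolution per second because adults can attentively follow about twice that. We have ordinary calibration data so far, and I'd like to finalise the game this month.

Slow the bee down, especially on the outer circle. The eyes undershoot a revolving target even when attention keeps up comfortably. Your bee travels about 38 and 75°/s, at which even adults would cover only around three quarters and two thirds of the distance. An apparent age difference in localisation could then reflect eye movement control.

Start from the fraction of the distance you need the saccade to cover, called gain. Allow roughly 9°/s for 0.90, 20°/s for 0.85 or 31°/s for 0.80. I'd take 20°/s and divide it by each circle's circumference, giving 0.53 and 0.26 revolutions per second. If the game needs a single rate, use 0.26.

Those are tentative adult figures, so try a motionless bee and speeds above and below 20°/s across your age range. Hide the bee once the saccade begins, and keep the short landings. Refit gain against path speed, allowing for differences between children, and see whether both circles follow one curve. Choose final speeds that every age group tolerates, then score direction and distance separately.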